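Aminooxyacetate is used to find out how much hydrogen sulfide a bacterium makes through one enzyme. Output should fall, but it can rise. The drug attacks a cofactor that sulfide-consuming enzymes also use, and probably inhibits them while other producers carry on.

Streptomycin is used to halt repair of the photosynthetic machinery in leaves. It also delays the clearance of zeaxanthin, a protective pigment, possibly because the clearing enzyme responds to stalled repair. The mechanisms differ, but in each case the treated sample differs from its control in more than the intended way.

**Exercise**

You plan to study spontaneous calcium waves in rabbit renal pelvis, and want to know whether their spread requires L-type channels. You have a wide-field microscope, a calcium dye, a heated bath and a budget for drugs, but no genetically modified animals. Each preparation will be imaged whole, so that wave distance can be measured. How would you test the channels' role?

**Solution**

The evidence must come from inhibitors, and an inhibitor that reaches a second contributor merges two roles into one. So begin by listing the target's relatives. T-type channels correspond to the sulfide consumers, except that they probably promote the measured activity. Blocking them unawares would exaggerate the need for L-type channels.

The choice of dihydropyridine matters in mouse pelvis, and may in rabbit. At 1 µM, isradipine abolishes visible mouse waves, possibly with help from T-type block. Nicardipine spares their frequency and spread, possibly because the L-type subtype Cav1.3 is relatively resistant.

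Assign preparations to these two drugs, the T-type blocker TTA-A2 and time-matched vehicle. Apply tenfold steps from 1 nM to 10 µM, waiting ten minutes before each five-minute recording. If both dihydropyridines suppress waves below 1 µM, L-type dependence is supported. If only isradipine does, name Cav1.3 block, T-type block or both as candidates. A TTA-A2 effect would support a T-type contribution without identifying isradipine's target.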